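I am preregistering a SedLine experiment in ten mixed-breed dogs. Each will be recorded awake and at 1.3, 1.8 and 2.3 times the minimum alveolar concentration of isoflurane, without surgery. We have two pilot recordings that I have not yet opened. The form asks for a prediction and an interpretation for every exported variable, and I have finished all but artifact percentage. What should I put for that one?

Most people would predict that artifact disappears once the dog lies still, but that overlooks SedLine's occasional flagging of heavily suppressed EEG. Predicting a steady rise with dose is also unsafe, because a mostly flat trace can carry very little artifact.

Forecast movement and suppression separately. Expect moderate artifact awake, almost none during continuous anesthetic EEG, and wide scatter during heavy suppression. With isoflurane, as with propofol, tentatively put the mean at peak suppression below the awake mean. With sevoflurane it can be far higher. Nobody knows why, and the evidence is slim, so use your pilots to see where suppression starts and whether it is flagged.

Your most important commitment is to read the raw trace, suppression ratio and muscle activity before judging depth or excluding anything. Flat EEG with quiet muscles and acceptable impedance stays in and prompts a dose and blood pressure check. Dropping it would understate suppression.

Also register per-dog summaries, the data lost at each dose, and analyses with and without exclusion.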